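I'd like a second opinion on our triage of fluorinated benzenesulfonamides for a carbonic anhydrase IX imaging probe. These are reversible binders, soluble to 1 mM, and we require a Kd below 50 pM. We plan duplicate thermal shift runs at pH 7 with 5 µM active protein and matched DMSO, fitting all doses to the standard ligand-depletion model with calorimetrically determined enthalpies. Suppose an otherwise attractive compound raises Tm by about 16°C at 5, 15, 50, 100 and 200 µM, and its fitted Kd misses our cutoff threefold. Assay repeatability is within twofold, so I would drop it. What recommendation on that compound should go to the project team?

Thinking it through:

A threefold miss exceeds the twofold repeatability, but that only matters if the model describes the data. For a reversible ligand at equilibrium, Tm should keep rising with free ligand even after the site is saturated. Between 15 and 200 µM total, free ligand increases about twentyfold, which should add several degrees. Here the whole shift arrives at one equivalent and then stops.

Where could the extra compound be going? Precipitation is unlikely given millimolar solubility, and 5 µM protein cannot deplete 200 µM ligand. DMSO is matched, and an enthalpy error would change the slope without abolishing it. Covalent attachment would give this pattern, but these binders are reversible. Binding to unfolded protein can flatten a curve, though it would need to be surprisingly strong to do so from the lowest dose.

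That leaves me considering whether the ligand ever leaves during the scan. At a Kd of tens of picomolar, ordinary sulfonamide association rates imply residence times of hours at room temperature. Exchange speeds up on heating, but it could remain slow enough that the complex denatures irreversibly before it equilibrates with free ligand. Tm would then report the thermal survival of the complex, and excess compound would add nothing. An equilibrium fit across all doses would read the missing rise as weaker binding, penalising just the slowly dissociating compounds an imaging project wants. Duplicates would faithfully repeat that bias.

I am confident that this fitted Kd is unsuitable for triage, and I think it probably understates the affinity, although the plateau cannot prove that the compound passes. My recommendation to the team is to retain it and decide using a competition measurement at the temperature specified for the cutoff, against a characterised tight binder, with incubation extended until the apparent Kd stops changing.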